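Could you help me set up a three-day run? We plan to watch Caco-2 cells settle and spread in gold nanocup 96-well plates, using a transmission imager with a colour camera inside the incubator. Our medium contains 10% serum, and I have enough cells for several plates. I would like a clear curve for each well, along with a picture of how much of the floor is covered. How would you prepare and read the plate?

The choices that matter most are the surface and the cell number. Since the sensor responds only near the gold, leaving it bare and relying on your serum seems sensible. Yet Caco-2 cells attach better and give a stronger signal on polyethyleneimine (PEI) than on bare gold, or on poly-L-lysine or collagen IV at the same 100 µg/mL. The attachment advantage holds for at least 48 hours. The extra signal probably comes from more cell material lying near the gold.

1. Put 50 µL of 100 µg/mL PEI in each well, including the cell-free blanks, and leave it for two hours at 37°C. The signal saturates and is most consistent at this concentration, so a tenfold stronger solution adds none.
2. Remove the solution and wash twice with sterile water, because free PEI is toxic to cells.
3. Make a suspension of 200,000 cells/mL and add 100 µL per well, giving 20,000 cells. Don't seed lightly to leave growing room, as 5,000–10,000 cells give sparse signals. Whether more than 20,000 would help is unsettled.
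4. Take a reading every 15 minutes and an image every hour for 72 hours. In each image, subtract the mean red-channel intensity of the cell-free regions to track the cells.
5. Look for a plateau at around 72 hours, and confirm the coverage in the images. A covered floor doesn't prove that tight junctions have formed.

Results differ between labs, so use part of your first plate to measure the benefit in yours. Set PEI beside bare gold and whichever coating you normally use, each at 10,000 and 20,000 cells in triplicate. That takes 18 wells, plus blanks for each surface. Compare blank-corrected signal, coverage and viability over 48 hours. If PEI raises both signal and coverage and the cells are healthy, make it your default.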